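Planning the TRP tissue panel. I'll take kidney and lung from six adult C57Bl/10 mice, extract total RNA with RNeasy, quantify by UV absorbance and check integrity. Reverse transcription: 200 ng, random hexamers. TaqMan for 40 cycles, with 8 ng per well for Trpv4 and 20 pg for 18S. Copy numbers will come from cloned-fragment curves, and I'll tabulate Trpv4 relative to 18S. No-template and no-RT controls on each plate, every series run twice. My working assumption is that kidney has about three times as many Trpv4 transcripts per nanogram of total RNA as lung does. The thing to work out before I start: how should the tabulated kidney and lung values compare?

I am assuming a difference per nanogram of total RNA but tabulating it per copy of 18S, so I need to ask whether 18S could differ enough between kidney and lung to distort the comparison. Ribosome content per cell certainly varies between tissues. However, ribosomal RNA makes up most of total RNA in both, and 18S is a nearly fixed share of that. Loading equal RNA masses removes the per-cell difference. To erase my threefold effect, kidney would need three times as much 18S per nanogram as lung, which is implausible for intact preparations. A difference of roughly 10 to 20% is more credible and would leave the conclusion unchanged.

Next I wonder whether the abundance of 18S could compromise its measurement. Random hexamers prime it properly, 200 ng is a modest reverse transcription input, and 20 pg per well should contain roughly a few million copies, comfortably within a cloned standard curve. The Trpv4 wells receive 400 times more input, but that factor is identical for both tissues and cancels in their comparison. Likewise, DNA standards do not account for reverse transcription efficiency, which affects the absolute copy numbers, but each target should be converted similarly in clean RNA from either organ. My integrity checks and no-RT controls cover the likeliest exceptions.

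If my assumption is right, I expect the tabulated Trpv4/18S value for kidney to be about three times that for lung, with something like 2.5 to 3.5 being unsurprising. That corresponds to Trpv4 crossing threshold about 1.6 cycles earlier in kidney, with similar 18S values in both tissues. I will divide the raw copy ratios by 400 to put the two targets on the same input basis, and describe the result as relative abundance in whole-tissue RNA, without implying a per-cell difference.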